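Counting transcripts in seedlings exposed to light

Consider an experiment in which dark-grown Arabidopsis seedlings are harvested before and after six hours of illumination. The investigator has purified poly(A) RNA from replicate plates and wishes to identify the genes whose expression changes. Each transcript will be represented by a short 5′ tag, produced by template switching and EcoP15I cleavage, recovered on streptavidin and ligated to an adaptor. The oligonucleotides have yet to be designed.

The central design rule is that both the template-switching oligo (TSO) and the oligo-dT primer receive 5′ biotin-TEG. Capture alone would suggest modifying just the TSO. A bare primer, however, can contribute byproducts carrying its own sequence, and modifying its end reduces them. One untested explanation is that the bulky group prevents reverse transcriptase from switching onto the TSO after copying the primer.

Fragments from the poly(A) end are consequently captured too, but they lack the TSO handle and should fall behind during PCR. The benefit cannot be assumed where the oligos share a handle or where beads provide the only selection.

**Preparation.** Include an EcoP15I site in each oligo, a unique handle in the TSO and a 20-base oligo-dT stretch in the primer. Copy 100 ng or more of poly(A) RNA with each oligo at about 1.2 µM. Hydrolyze the RNA, and generate duplex cDNA in about three PCR cycles using two biotin-TEG primers. Digest, capture and attach an adaptor whose two-base 5′ overhang is degenerate. Amplify from the handle and adaptor for approximately twelve cycles, then excise the gel band comprising both adaptors and a tag of about 25 bases. Sequence from the ligated side to avoid identical read starts.

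**Quality control.** The suppression has little published support and has not been quantified. In an unfiltered pilot, therefore, divide the reads containing primer sequence, in either direction, by total reads. A parallel plain-primer library from the same RNA shows the local benefit.

**Analysis.** Expression equals a gene's tag count multiplied by one million and divided by all mapped tags. Length correction is unnecessary because each transcript supplies one tag. Widen incomplete gene models to include their tag peaks without entering same-strand neighbors. Verify selected genes by qRT-PCR. Light-to-dark ratios are more dependable than absolute abundances, and internal EcoP15I sites may distort neighboring counts about threefold.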